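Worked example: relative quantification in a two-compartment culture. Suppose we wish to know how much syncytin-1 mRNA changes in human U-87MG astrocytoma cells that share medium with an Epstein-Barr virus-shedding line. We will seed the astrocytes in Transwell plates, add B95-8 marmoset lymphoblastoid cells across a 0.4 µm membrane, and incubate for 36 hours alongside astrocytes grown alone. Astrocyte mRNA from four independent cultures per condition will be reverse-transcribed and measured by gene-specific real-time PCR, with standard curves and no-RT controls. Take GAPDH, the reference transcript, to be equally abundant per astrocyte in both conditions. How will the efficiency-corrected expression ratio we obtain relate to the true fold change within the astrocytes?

A 0.4 µm membrane lets soluble factors and virions pass while keeping the two cell populations apart, so the astrocytes can be harvested separately. Each standard curve gives an amplification factor, E, which equals 2 for perfect doubling. Defining ΔCt as the control Ct minus the co-culture Ct, we calculate:

Ratio = E(syncytin-1)^ΔCt(syncytin-1) / E(GAPDH)^ΔCt(GAPDH).

Because GAPDH per astrocyte is constant, the denominator corrects for differences in the amount of material assayed.

Could marmoset retroviral RNA cross in particles and inflate the numerator? It would have to match our primers and remain with the astrocytes in amounts rivalling their own transcript. Marmosets are New World monkeys and lack the syncytin-1 gene, the primers are gene-specific, and most particles leave with the discarded medium. Any contribution should therefore be negligible.

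The ratio thus estimates the true fold change within the astrocytes directly, subject to ordinary experimental error. For example, with both factors equal to 2, a syncytin-1 ΔCt of 2 and a GAPDH ΔCt of 0 mean a fourfold increase.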